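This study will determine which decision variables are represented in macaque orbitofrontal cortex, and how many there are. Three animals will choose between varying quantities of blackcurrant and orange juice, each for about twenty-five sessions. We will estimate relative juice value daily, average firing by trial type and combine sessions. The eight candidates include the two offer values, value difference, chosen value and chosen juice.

Number and identity will be decided separately. After verifying that responses cluster, we will score each candidate subset by adjusted mutual information between unsupervised clusters and nearest-variable labels. Its peak may miss real variables, since correlated values and shifting preferences can merge clusters. Regression will therefore set the number, stopping when another variable explains less than an additional 5% of responses, and we will report the best-scoring subset of that size. Evidence on the extent of undercounting is sparse, so we will test recovery of known variables in matched simulations.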